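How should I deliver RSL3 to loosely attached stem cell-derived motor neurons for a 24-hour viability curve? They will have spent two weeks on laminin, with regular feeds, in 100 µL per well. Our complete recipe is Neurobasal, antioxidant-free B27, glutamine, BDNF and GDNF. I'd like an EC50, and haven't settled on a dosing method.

Dosing into existing medium leaves a tiny amount of drug among much more concentrated supplements, whose side activities can then distort the response. With RSL3, the one to look for is β-mercaptoethanol. Many motor neuron recipes include about 0.1 mM, and it can hide ferroptosis even when the B27 lacks antioxidants. The evidence across labs is mixed, so check its effect if you ever adopt such a recipe.

That protection requires the additive to be there, however, and your complete list has no β-mercaptoethanol or substitute reductant. You have none to wash out, and washing could cost you neurons.

Use the ordinary top-up. Prepare RSL3 at twice the final concentration in your own medium and gently add 100 µL per well. Cover about 2 µM to below 1 nM in twofold steps, with matched vehicle wells and cell-free blanks.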